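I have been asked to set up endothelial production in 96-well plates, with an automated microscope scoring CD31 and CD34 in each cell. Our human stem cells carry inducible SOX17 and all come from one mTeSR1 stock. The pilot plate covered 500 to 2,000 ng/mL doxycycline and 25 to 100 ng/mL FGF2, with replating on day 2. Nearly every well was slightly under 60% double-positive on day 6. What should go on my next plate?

My wells all share one history, so another dose grid cannot reveal a limit set before induction. Growth in mTeSR1 may be that limit, whether I count by microscope or cytometer. I will carry half the stock through three passages of albumin-free E8, then give both halves identical SOX17 induction and FGF2 and image them together. Adapted cells might approach nine in ten double-positive. That expectation rests on a single line, so I will repeat my comparison with independent cultures before making E8 our standard starting medium.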